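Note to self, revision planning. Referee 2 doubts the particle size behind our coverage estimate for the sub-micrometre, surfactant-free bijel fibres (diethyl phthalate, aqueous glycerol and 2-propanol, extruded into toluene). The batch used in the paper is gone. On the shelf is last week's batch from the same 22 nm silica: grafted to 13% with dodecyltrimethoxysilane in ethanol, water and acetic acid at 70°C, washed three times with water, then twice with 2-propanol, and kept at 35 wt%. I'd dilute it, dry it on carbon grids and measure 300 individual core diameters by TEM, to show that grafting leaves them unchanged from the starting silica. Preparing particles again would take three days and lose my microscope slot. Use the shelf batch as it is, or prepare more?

The first thing to ask is whether last week's batch can stand in for the one that's gone. It comes from the same 22 nm silica, and core size was set when that silica was made. A fresh preparation would be just as much a substitute, so three more days would buy you no closer link to the paper.

Could the treatment or storage have changed the cores? Silica dissolves and ripens very slowly in mildly acidic aqueous ethanol, and more slowly still in 2-propanol, so a week on the shelf should be negligible. Partial dodecyl grafting adds a thin organic layer with little TEM contrast. Any substantial silane deposition would be a consequence of the grafting itself, which is what you're testing, and a new batch would face it too.

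Aggregation is the more serious candidate, because partly hydrophobic particles washed with water and kept at 35 wt% may cluster. That would matter if you were measuring hydrodynamic size or making new fibres. But touching particles keep their core diameters, and drying on a grid creates clusters even from a perfect dispersion. After dilution, you should have plenty of clear outlines to measure. For the same reason, the images will speak to primary size and not to dispersion in the fibre mixture, which matches the claim you intend to make.

Is 300 enough? Assuming a typical spread of about 3 nm, the standard error of the mean is under 0.2 nm, less than 1% of the diameter and ample for a coverage estimate.

I'm confident you can use the shelf batch as it is and keep your slot. Image the starting silica in the same session, so that "unchanged" rests on a matched measurement instead of the nominal 22 nm.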